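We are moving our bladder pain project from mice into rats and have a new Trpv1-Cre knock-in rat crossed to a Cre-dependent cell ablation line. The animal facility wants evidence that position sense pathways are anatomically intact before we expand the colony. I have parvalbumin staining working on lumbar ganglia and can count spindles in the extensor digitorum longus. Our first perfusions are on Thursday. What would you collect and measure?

Take trunk tissue too. In mice, proprioceptors differ in gene expression according to the muscle they supply, and embryonic Trpv1 lets Cre mark a group serving the back. Their loss barely changes lumbar totals and leaves leg spindles intact. I cannot tell you that rats behave identically, so your line needs its own map.

On Thursday, collect mid-thoracic and lumbar ganglia in separate tubes, erector spinae, your leg muscle, and spinal cord from ablated rats and littermates. Count parvalbumin neurons per ganglion, with Runx3 to help exclude skin mechanoreceptors. Use VGLUT1 and neurofilament to obtain absolute counts of innervated spindles and tendon organs in matched muscle regions. In cord stained for VGLUT1 and ChAT, score boutons on motor neuron somata and proximal dendrites, distinguishing the median column from the lateral one.

Fewer back endings and median column boutons, alongside normal limb values, would indicate selective loss. Also breed the driver to a reporter and measure the labeled share of proprioceptors at each level, which shows how many are at risk in rats.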